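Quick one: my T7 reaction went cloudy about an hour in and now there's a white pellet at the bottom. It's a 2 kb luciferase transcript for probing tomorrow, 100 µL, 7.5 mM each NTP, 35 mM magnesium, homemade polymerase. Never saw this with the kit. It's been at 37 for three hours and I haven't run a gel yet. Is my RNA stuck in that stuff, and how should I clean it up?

That is almost certainly magnesium pyrophosphate, a sign of productive transcription. Kits often include pyrophosphatase, which prevents it. Most RNA should be in solution, though the pellet can trap some.

- Add RNase-free DNase I for 15 minutes at 37 °C.
- Add EDTA to about 50 mM (11 µL of 0.5 M, pH 8) and mix until clear to release trapped RNA, adding more if needed.
- Purify by LiCl precipitation (2.5 M final, 30 minutes at -20 °C, spin, 70% ethanol wash) or on a high-capacity column, since you may have several hundred micrograms.
- Check for a clean 2 kb band on a denaturing gel before refolding tomorrow.

Next time, include inorganic pyrophosphatase at about 2 U/mL.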